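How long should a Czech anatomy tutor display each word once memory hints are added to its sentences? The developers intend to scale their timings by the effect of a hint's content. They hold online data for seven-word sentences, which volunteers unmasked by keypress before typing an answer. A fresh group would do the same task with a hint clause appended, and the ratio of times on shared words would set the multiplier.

First randomize concurrent readers to short or lengthened sentences without hints. The reason follows from how the ratio arises:

Observed ratio = H × G,

where H is the hint's effect and G is everything else separating the groups. In this online Czech task, groups given lengthened sentences spend about a quarter less time on unchanged words, for unsettled reasons. With G near 0.75, a useless hint (H = 1) would therefore cut display times substantially.

Unless the pilot's interval confines length's contribution to something negligible, first try estimating H against equally long, hint-free sentences tested concurrently.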